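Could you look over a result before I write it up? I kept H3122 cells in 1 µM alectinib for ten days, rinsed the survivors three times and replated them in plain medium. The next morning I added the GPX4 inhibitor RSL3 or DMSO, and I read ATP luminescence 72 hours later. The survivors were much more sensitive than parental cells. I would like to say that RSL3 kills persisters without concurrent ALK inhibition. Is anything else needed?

That sentence needs a phospho-ALK measurement. ALK can remain suppressed a day after alectinib is removed, so your RSL3 wells may effectively have received a combination.

Repeat your exact rinsing and replating, and collect lysates at dosing, at readout and on days 0, 3, 7 and 15. Recovery timing is poorly established, so you need your own time course. Blot phosphorylated and total ALK beside untreated parental cells and persisters kept on alectinib. With r as the phospho/total ratio, recovery is (r_washout − r_on-drug)/(r_parental − r_on-drug). Phospho-ERK and phospho-AKT cannot substitute, because bypass signalling can restore both while ALK stays off.

At the earliest time ALK has recovered, test RSL3 with and without alectinib, alongside parental, on-drug and freshly washed cells. Report change from time-zero counts as well as DMSO-normalised viability. Recheck alectinib tolerance too, since it reverses off drug. Killing by RSL3 alone at that point supports your claim. If tolerance and RSL3 sensitivity fade together, the question stays open.

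For now, write "sensitive in inhibitor-free medium one day after washout" and note that ALK suppression may persist.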